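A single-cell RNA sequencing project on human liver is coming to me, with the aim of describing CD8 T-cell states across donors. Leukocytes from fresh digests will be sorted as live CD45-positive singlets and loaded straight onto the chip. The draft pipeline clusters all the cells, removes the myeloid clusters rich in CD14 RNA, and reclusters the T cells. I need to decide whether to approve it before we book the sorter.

What matters most is to trace where cells get discarded, and on what evidence. Here the sorter selects only for viability, CD45 and single events, and the myeloid cells are removed later by their RNA profiles. That is sound.

I trace it because excluding on surface CD14 causes trouble in human liver. Some true CD8 T cells there carry the protein and produce cytokines strongly, so an antibody dump removes them, to an extent that depends on the donor. Labs get different answers on how plentiful they are, and anyone gating on that antibody should check the fraction in their own digests.

Our sort never asks about CD14 protein, so those T cells will reach the chip. They have little or no CD14 RNA and cluster apart from myeloid cells, which means they will survive the computational step as well. The work can follow the usual order.

1. I will sort live CD45-positive singlets as proposed, with a strict singlet gate to limit T cells attached to monocytes.
2. I will apply our normal quality filters and doublet detection, since two cells can still share a droplet.
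3. I will cluster all the leukocytes and annotate each cluster by its overall expression, recognising myeloid cells by transcripts such as CD14 and LYZ, and T cells by those such as CD3D and CD3E.
4. I will remove the myeloid clusters and recluster the T cells.
5. I will identify the CD8 populations and compare their states across donors.

The RNA will not tell me which T cells had CD14 on their surface, but our question only requires that they be in the dataset, and they will be. I am approving the pipeline as drafted and booking the sorter.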